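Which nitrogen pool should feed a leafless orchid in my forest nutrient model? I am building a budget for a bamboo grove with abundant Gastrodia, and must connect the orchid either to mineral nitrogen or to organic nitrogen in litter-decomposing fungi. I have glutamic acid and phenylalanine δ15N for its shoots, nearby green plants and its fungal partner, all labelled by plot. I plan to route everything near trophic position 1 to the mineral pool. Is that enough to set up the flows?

That rule could connect your orchid to the wrong pool. Trophic position treats phenylalanine (Phe) as a record of the source. In fungus-dependent plants, expect Phe to sit around 10–20‰ higher than in the fungus, while glutamic acid (Glu) carries over with little change. Since the fungus has already raised Glu, the two increases cancel on subtraction, leaving a position of about 1 or lower.

Choose the connection this way.

1. Group samples by replicate plot, ideally about 2 × 2 m, with several autotrophs in each. Local references are essential because baselines vary across a site.
2. Use a consistent organ and stage, preferably young shoots free of fungus. Woody fruiting stalks can read a few per mil higher.
3. Compute εGlu = orchid Glu − mean autotroph Glu within each plot, and likewise εPhe. Compare each with the variability of the references.
4. Compute orchid minus fungus for each amino acid. Pure fungal tissue is preferable to heavily colonised roots. Where you have neither, substitute autotroph Glu + 6.5‰ and autotroph Phe − 0.7‰, but do not count that as extra evidence.
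5. Draw the flow from fungal organic nitrogen if both ε values are convincingly positive and Phe has the greater offset from the fungus. With decomposer partners, ε values around 10‰ are typical, and εPhe need not exceed εGlu. Values around zero leave the flow unsupported, although mineral uptake can mask it.
6. Confirm that the fungus scores roughly 2–3 using (Glu − Phe + 8.4)/7.6 + 1, and see whether bulk δ13C, δ15N and nitrogen concentration agree with your choice.

Do not convert enrichment into a percentage contribution or a carbon flux, as it measures neither. The fungal offsets are thinly documented and their mechanism is untested, so mark the connection as inferred until you can test it with a tracer.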